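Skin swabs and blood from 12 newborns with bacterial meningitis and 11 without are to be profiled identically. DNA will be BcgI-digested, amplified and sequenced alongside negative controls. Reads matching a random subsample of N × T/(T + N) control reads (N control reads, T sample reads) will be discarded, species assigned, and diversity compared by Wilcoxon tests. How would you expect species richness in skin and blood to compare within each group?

Imagine we are a bacterium on a newborn's skin. We arrived from the mother, a carer or the ward, and sit alongside many other species until the swab collects us. In blood, we would face complement and phagocytes and usually be cleared quickly. Even in meningitis, any bacteraemia generally involves one organism. Antibiotics or a wait before freezing might kill us, but our DNA can still be read.

Once extracted, that DNA is cut by BcgI into short tags. From skin, we have a reasonable chance of being sequenced. From blood, we compete with an overwhelming excess of human tags, and reagent DNA can rival the real microbial signal.

Could the control subtraction remove us unfairly? It could if our species also occurs in the blanks, as skin organisms often do. The subsample also varies with depth: it is half the control reads when T equals N, and approaches all of them when T is much larger. This might shift a few marginal species, which matters for a subtle difference between patient groups. To reverse skin versus blood, however, it would have to erase most of the skin community. Each species offers many tags, and sparse contamination will usually match only some, so that is unlikely.

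Conversely, contaminants missed by the subsample could pad the blood list. But the same reagents reach both sample types, so we would expect this to narrow the gap rather than reverse it.

We should therefore expect higher species richness on skin than in blood, both with and without meningitis. Blood should yield few credible species, perhaps with one dominant pathogen in some affected babies. We should use the paired, signed-rank Wilcoxon test within each group, and avoid reading trace blood species as a living resident community.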